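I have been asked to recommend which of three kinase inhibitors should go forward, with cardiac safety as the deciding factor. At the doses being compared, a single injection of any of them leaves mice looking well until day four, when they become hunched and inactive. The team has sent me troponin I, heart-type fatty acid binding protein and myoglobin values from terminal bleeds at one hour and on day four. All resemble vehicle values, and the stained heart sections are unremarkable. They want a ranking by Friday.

A ranking would assume that these bleeds could have caught an injury, and I doubt that. At one hour, damage may not have begun. By day four, leakage may have ended in a heart that is still damaged. The sections cannot settle it, because mouse hearts can look normal by light microscopy even while markers are high.

I need blood from the days when the mice looked well. For each compound, I will request groups at 24 and 48 hours, plus 6–8 hours if numbers allow. Each needs vehicle controls bled at the same hour in the same way, avoiding cardiac puncture. Labs disagree on whether troponin is still raised at 48 hours, and the evidence may not carry over to our series, so I will check with a short time course on one compound.

Troponin will drive the ranking, since skeletal muscle also releases the other two markers. We should save heart tissue in glutaraldehyde for electron microscopy too. On Friday I can report only that nothing rose at the two times tested.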